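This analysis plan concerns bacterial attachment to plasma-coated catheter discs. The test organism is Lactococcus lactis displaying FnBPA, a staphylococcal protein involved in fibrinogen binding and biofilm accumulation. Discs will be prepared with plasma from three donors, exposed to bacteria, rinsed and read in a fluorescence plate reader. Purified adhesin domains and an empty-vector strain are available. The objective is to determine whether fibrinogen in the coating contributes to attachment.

The primary comparison will use discs pretreated with ClfA N2N3, which binds the same fibrinogen site as FnBPA. Pretreatment with FnBPA's own domain will be secondary, because it may attach to FnBPA on the bacteria and replace the footholds it removes. That could conceal fibrinogen's role entirely, even in buffer lacking added zinc.

Controls will be buffer and a ClfA variant unable to bind fibrinogen. All proteins will be applied at 6 µM for 40 minutes at room temperature before washing. The empty-vector strain will establish background. For each donor, adherence will be expressed as 100 × treated mean signal / buffer mean signal.

Because the reader cannot see aggregates, a blinded observer will image matching discs and report the proportion of bacteria in clumps.

Inhibition by ClfA but not its variant will support fibrinogen involvement. An unchanged signal with new aggregates will not count against it. An unchanged signal without aggregates will trigger activity testing and titration. Bridging is unconfirmed in this system, so both strains will also be tested for capture on immobilised FnBPA domain.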